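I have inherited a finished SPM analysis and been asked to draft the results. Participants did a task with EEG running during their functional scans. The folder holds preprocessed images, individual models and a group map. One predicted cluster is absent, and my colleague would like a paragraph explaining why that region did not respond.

They wore the EEG cables inside the scanner, which makes me wonder whether that region was ever tested. Such equipment can dim cortex below SPM's default masking threshold, and one person's gap becomes everybody's. Extracting values from the existing contrasts would only inherit the gap. I'll check each first-level mask and the group mask against the anatomy, then examine the mean functionals for dark spots. If dim but usable cortex was dropped, I can lower the intensity threshold, add an explicit brain mask, refit and verify coverage. The paragraph can wait until then.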